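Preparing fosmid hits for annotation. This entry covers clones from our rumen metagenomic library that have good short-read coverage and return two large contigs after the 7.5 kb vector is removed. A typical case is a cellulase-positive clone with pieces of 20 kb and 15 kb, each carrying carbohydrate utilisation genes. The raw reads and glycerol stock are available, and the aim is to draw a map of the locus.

Two large contigs that stay apart despite good coverage may be separate inserts, divided by two backbones that assembly collapsed. Length cannot exclude this, because 42.5 kb and 50 kb both fall within the packaging window of about 38 to 52 kb.

1. Work from a restreaked colony, because mixed clones can mimic a double insert.
2. Count contig ends touching vector in unfiltered reads. Each insert contributes two, so four suggest two inserts.
3. Divide median vector depth by median insert depth to approximate backbone number. Coverage bias distorts this, and unbarcoded pooling invalidates it. Steps 2 and 3 are reasoned but untested screens.
4. Close the circle with long reads, keeping the vector. This step matters most, since reads crossing each full backbone into unique DNA at both ends reveal the arrangement.
5. Confirm with an enzyme cutting only once per backbone and nowhere else. A double construct gives two fragments summing to the assembled size, while an ordinary fosmid gives one.
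6. Draw one locus only after sequencing a vector-free join. Map and classify separate inserts individually, since they may come from different microbes. Label unresolved clones "linkage unknown".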